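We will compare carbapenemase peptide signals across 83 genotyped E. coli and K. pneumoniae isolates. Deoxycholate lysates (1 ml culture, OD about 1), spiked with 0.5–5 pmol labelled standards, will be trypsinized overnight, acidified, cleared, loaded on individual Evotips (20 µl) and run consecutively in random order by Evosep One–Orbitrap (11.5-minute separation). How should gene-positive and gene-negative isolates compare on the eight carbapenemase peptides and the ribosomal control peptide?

Each endogenous peptide will be read against its labelled standard, which establishes the retention time and fragment pattern and shows that the measurement worked. The ribosomal peptide reports bacterial input and digestion, so it should be present regardless of genotype.

Because samples run consecutively, material from a strong producer could in principle appear in the following negative. To blur the comparison, that residue would have to approach the signal of a true producer. Here each sample has its own disposable tip, which removes the shared injection needle and reusable trap that cause much conventional carryover. The downstream tubing and analytical column are shared, but their residue should be, as a rough estimate, a thousandth of the preceding signal or less. Acquired carbapenemases are generally well expressed, so such a trace would sit far below ordinary positives, and random ordering keeps it from tracking genotype. Carryover is too small to change the reading.

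Gene-positive isolates should therefore show clear signals for the peptides of the carbapenemase they carry, with amounts varying by enzyme, copy number and expression. They should be at background for the other families unless they carry a second gene. Gene-negative isolates should be at or near background for all eight peptides. The labelled standards should appear throughout, and the ribosomal peptide should be strong and broadly similar in both groups.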